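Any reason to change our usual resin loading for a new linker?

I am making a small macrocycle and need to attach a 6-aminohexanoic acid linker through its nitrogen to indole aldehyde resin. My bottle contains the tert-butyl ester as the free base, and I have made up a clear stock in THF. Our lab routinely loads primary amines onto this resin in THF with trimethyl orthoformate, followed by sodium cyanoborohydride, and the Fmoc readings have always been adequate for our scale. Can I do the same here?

Your linker is an ester that is already dissolved in THF, so it should behave like your other primary amines. Go ahead with the usual procedure.

Special conditions are needed for unprotected ω-amino acids, which are zwitterions and barely dissolve in THF or dichloromethane. Those are loaded in 3:2 acetic acid/methanol, where a large excess of 3 Å molecular sieves, removed before reduction, appears to work considerably better than orthoformate. You have no solubility problem to solve, and that preference cannot be assumed to carry over to THF.

Form the imine with excess amine and orthoformate, then reduce and wash as you normally do. Vent the cyanoborohydride reaction in a fume hood and collect its liquids as cyanide waste.

As with any batch, check the loading. Protect a sample with Fmoc, wash, dry and weigh it, then treat it with piperidine and read the solution at 301 nm in a 1 cm cell. The loading in mmol/g is absorbance × volume (mL) × dilution factor / (7.8 × mg of resin).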